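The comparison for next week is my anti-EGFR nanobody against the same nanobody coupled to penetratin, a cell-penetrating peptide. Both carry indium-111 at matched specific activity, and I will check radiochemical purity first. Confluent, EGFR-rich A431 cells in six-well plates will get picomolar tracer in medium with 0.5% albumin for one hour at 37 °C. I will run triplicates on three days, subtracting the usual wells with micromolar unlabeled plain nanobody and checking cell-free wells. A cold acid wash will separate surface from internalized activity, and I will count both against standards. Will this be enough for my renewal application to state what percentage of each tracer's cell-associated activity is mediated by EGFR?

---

Free indium and sticking to plastic could both distort your counts, but the purity check, albumin and cell-free wells cover those. Penetratin may also resist acid stripping and make surface tracer look internalized. Since your percentage uses the sum of both fractions, that would not change it.

The subtraction is more delicate, because it assumes that everything left in the blocked wells is independent of EGFR. For illustration, one micromolar competitor with a ten nanomolar dissociation constant leaves about 1% of receptors free. Binding of the plain tracer then falls roughly a hundredfold, which is an adequate block.

The conjugate, however, can also grip the membrane through penetratin, which concentrates it beside receptors as they briefly become vacant. Your competitor lacks that advantage. Two million cells with two million receptors each in two milliliters provide about three nanomolar EGFR. If the extra grip tightened the effective dissociation constant to 0.1 nanomolar, the equilibrium ratio of bound to free tracer would be 30 without competitor and 0.3 with it. Binding would fall only from 97% to 23%, so you would call about a quarter nonspecific even though all of it involved EGFR. Internalization at 37 °C could further trap whatever escapes the block. I cannot tell whether your conjugate gains that much, but such a residue would look just like uptake driven by penetratin alone, and replicates would not distinguish them.

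I am therefore fairly confident that your design is enough for the plain nanobody, but it risks understating EGFR's share for the conjugate. Run both tracers, with and without competitor, on EGFR-knockout A431 cells alongside the parental line, and calculate the percentage from the loss of uptake per cell. Until you have that comparison, describe the result in your renewal as the percentage blockable by excess unlabeled nanobody.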